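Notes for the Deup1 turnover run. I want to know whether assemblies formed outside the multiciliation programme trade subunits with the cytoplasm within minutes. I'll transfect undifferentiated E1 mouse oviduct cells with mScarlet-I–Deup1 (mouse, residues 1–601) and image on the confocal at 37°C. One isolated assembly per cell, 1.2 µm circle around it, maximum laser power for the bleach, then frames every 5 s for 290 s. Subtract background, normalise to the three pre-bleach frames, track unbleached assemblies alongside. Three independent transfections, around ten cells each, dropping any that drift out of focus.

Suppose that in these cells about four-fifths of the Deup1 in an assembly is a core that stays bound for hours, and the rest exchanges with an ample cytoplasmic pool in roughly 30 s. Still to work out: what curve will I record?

The bleach reports on mScarlet-I–Deup1, so could the tag be setting the turnover? It would have to add contacts between subunits or obstruct existing ones. mScarlet-I is monomeric, making it an unlikely source of a core stable for hours, and Deup1 assembles through long coiled coils, which generally tolerate a terminal tag. Nothing here suggests a change large enough to alter the curve's shape.

I should record a sharp drop, a small quick recovery, and then a low plateau. With pre-bleach intensity at 1 and a complete bleach at 0, and taking 30 s as the time constant, the curve is roughly F(t) = 0.2 × (1 − exp(−t/30)). That gives about 0.13 at 30 s, 0.17 at 60 s and 0.19 at 90 s, staying near 0.2 until 290 s. If the bleach only reaches 0.3, the plateau will be about 0.44.

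Frames every 5 s will resolve the rise, and the unbleached assemblies will correct for fading. About a fifth of the Deup1 will exchange within minutes, while four-fifths will read as immobile.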